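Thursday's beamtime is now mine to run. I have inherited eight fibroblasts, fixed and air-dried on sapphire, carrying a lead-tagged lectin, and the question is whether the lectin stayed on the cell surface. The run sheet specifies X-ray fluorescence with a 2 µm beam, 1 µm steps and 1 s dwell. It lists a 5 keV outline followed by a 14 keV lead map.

I need to swap those entries. Drying does not guarantee that a fibroblast will keep its size at 5 keV, and if it shrinks, surface lead mapped later will look internal. A fiducial cannot undo that, since the sapphire does not shrink with the cell.

All eight lead maps therefore go first. The outlines come at the end, as quickly as a clear edge allows. Experience elsewhere is inconsistent, so I will photograph each cell at the start and finish to see whether ours get smaller.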